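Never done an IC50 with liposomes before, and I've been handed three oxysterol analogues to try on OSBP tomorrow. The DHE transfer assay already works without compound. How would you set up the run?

I'd keep your working conditions, run a broad dilution series of each analogue, and get the IC50s from initial rates. Endpoints understate inhibition because slowed reactions catch up.

- Make eight threefold dilutions in DMSO, for final concentrations from 10 µM to about 5 nM. Add them directly to the assay, since oxysterols get lost in intermediate buffer dilutions, and keep DMSO constant at 1% or less.
- Include DMSO alone, no protein, and each top dose without protein to catch fluorescence or membrane effects. For a positive control, use 100 nM to 1 µM OSW-1, in excess over protein, or a few micromolar 25-hydroxycholesterol.
- Use the least OSBP that gives a clear rate, because the IC50 can't fall much below half the active protein concentration.
- Add compound to one liposome population, then protein, preincubate for a fixed five to ten minutes, and start with the other population. Record immediately, and follow the DMSO control to its plateau.
- Run duplicates from one liposome batch, repeating the DMSO control periodically to catch drift.

That comes to about 60 reactions, so prepare enough for 75. If you're using a single cuvette, try 0.1, 1 and 10 µM first, then fill in around whichever doses give partial inhibition. Either way, check first that the DMSO leaves transfer intact and the positive control works.

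Take the slope over the first 10 to 20% of the signal change, subtract the slope without protein, and normalise to DMSO. Fit a four-parameter logistic curve against log concentration. If inhibition never reaches 50%, report the IC50 as above your top dose. If it lands near the protein concentration, repeat with half the OSBP, as a shift means you're titrating protein.

Oxysterols partition into membranes, so their IC50s depend on total lipid. Keep that and the addition order identical throughout and report them with your values, then repeat on two more days before trusting differences of two- or threefold. If a trace starts flat and then speeds up, its initial slope overstates inhibition. The compound may still be moving from protein into membranes, so try mixing it with both liposome populations first and adding OSBP last.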